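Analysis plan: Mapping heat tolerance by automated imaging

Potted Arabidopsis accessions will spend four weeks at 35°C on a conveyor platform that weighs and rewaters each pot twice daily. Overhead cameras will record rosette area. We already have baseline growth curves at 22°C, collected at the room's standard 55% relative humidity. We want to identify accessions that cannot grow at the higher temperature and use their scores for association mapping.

We will run the hot phase at 80% relative humidity or higher, verified at plant height along the conveyor. Rewatering replenishes soil but leaves the air's drying power unchanged. At 35°C, the vapor pressure deficit is about 2.5 kPa at 55% humidity, against 1.1 at 80%. The drier setting could stall accessions that tolerate this temperature.

Only failure under verified humid conditions will count as heat intolerance. Drier runs will be repeated. Evidence for the exact threshold is thin, so we will first confirm sustained wild-type growth on the platform.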